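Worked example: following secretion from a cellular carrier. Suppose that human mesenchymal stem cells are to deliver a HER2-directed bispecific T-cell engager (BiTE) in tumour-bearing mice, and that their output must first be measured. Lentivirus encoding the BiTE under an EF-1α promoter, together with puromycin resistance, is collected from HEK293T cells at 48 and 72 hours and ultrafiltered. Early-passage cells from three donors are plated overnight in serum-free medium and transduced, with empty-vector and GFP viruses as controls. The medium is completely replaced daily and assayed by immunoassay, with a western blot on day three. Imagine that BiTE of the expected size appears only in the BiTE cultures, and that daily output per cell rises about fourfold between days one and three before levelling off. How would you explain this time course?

Because the medium is replaced completely each day, every sample measures fresh output, and expressing it per cell removes the effect of proliferation. The rise therefore reflects increasing production by the average cell.

Could transduction have changed the cells' identity and so their secretion? That would require a large shift within three days, whereas MSCs generally retain their markers and differentiation capacity after ordinary lentiviral transduction. EF-1α is also active across many cell states, so a modest change in phenotype would hardly produce a fourfold rise.

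The timing instead fits the normal onset of lentiviral expression. Reverse transcription, nuclear entry and integration take roughly one to two days and proceed at different speeds in different cells. Messenger RNA must then accumulate, and the protein must fold and pass through the secretory pathway. Day one captures only the beginning of this process. By about day three, integration is largely complete and RNA synthesis balances decay, so secretion steadies. The cells are making full-length BiTE, and the plateau rate is the figure to use when planning cell doses.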